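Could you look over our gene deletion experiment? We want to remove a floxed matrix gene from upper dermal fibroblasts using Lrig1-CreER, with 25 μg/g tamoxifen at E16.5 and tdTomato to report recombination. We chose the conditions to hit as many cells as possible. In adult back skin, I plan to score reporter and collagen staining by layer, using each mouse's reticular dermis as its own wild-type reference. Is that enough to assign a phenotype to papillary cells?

Change the reference first, because your reticular dermis may contain knockout cells. Sparse induction mostly hits arrector pili and dermal papilla. The efficient induction you want reaches papillary cells, but also much of the dermal sheath, reticular fibroblasts and scattered Sca1+ cells in the otherwise largely negative fat. Comparing layers could therefore hide an effect or assign it to the wrong cells.

Use identically induced littermates carrying Cre and reporter with wild-type target alleles, and compare the same layer at the same hair cycle stage. Include uninduced mice to assess leakiness.

Before expanding the colony, map one pilot litter. In every compartment of each animal, express tdTomato+ PDGFRα+ cells as a fraction of all PDGFRα+ cells, recording sheath cells and mature adipocytes separately. Characterise the deep cells with Sca1. There is too little evidence to predict their frequency from dose. Check deletion directly as well, since the reporter and your allele may recombine differently.

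If deletion extends deep, attribute the phenotype to Lrig1-traced cells collectively. A parallel E16.5 Dlk1-CreER experiment would help test the lower lineage's contribution.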